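When mutant and wild-type mouse B cells compete in one host, the wild-type cells can change too, so treating them as a fixed baseline credits their change to the mutant. With a mutant that outcompetes its neighbors, most of the division gap can come from the wild-type cells dividing less. Those neighbors can also carry an affinity-improving mutation more often than usual, which exaggerates an apparent selection defect in the mutant.

Include wild-type:wild-type control mixes, and compare each population separately with its counterpart. Simply subtracting the control gap does not reveal which side moved.

One possible reason for the shift is that mutant cells take more of a limited supply of T cell help. They might instead hold on to helper T cells longer, leaving their neighbors fewer contacts. The procedure works either way.

1. Run mutant:reference and wild-type-littermate:reference mixes in parallel hosts. Use the same wild-type reference preparation, allotype arrangement, ratio, cell dose and immunization. Allocate mice about equally, because the decisive comparisons are between animals.

2. Measure each population's own response, such as its fraction of highly divided cells, mutation frequency or absolute number. Ratios and shares summing to 100% cannot show which population changed.

3. Plot all four populations. Call their means M (mutant), Rm (its reference partner), W (littermate control) and Rw (its reference partner).

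4. Estimate the mutant's change under competition as M − W, and its neighbors' change as Rm − Rw. The corrected gap, (M − Rm) − (W − Rw), equals the first minus the second. Calculate confidence intervals for all three, treating mice as replicates and experiments as blocks.

5. Attribute the gap to the mutant alone only when the interval for Rm − Rw excludes a meaningful share of it. When the reference shifts, report both changes. With imprecise estimates or no control mixes, claim only a difference relative to competing wild-type cells.

The shift is known for wild-type mouse B cells competing with HVEM-deficient ones. In co-transfers, it appears in division by day three, though not at day two, with antigens that differ about a thousandfold in affinity but still bind strongly. In mixed bone marrow chimeras, it appears in the frequency of one affinity-improving mutation about twelve days into an anti-hapten response. For other genes or cell types, check Rm − Rw before relying on a stable baseline. The usual corrected gap remains sufficient when relative fitness is your only question.

By default, build the control mix into the experiment from the start, and report the mutant's change and its neighbors' change separately.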